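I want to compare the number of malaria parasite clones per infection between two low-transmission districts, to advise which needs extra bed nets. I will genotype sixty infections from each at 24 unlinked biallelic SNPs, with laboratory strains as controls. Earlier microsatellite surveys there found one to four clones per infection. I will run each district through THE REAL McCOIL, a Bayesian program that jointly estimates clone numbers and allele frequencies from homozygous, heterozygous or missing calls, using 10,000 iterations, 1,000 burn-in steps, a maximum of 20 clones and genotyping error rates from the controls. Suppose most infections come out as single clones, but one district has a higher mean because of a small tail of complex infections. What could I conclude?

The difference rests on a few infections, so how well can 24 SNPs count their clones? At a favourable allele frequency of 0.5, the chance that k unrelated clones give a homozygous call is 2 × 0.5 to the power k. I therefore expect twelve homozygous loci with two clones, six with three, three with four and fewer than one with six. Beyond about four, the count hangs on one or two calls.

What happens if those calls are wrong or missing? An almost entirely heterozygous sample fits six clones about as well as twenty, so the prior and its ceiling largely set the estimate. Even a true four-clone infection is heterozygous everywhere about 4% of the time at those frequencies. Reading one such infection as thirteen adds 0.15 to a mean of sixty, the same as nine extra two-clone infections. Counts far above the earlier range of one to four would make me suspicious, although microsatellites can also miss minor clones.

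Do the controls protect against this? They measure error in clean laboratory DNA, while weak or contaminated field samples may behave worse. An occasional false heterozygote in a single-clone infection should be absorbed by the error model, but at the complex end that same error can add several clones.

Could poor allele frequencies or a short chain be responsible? Neither can be excluded, since frequencies and counts are fitted together from only sixty infections. Still, I have been assuming that a high estimate implies a heterozygous sample, as the probabilities suggest. Here calculation stops being a guide, and it took an experiment with the software to show that the assumption fails. In low-transmission data, a ceiling of twenty sometimes yields enormous counts for single clones lacking any heterozygous call, particularly where many calls are missing or carry the minor allele. Poor frequencies and poor convergence are only suspected causes. A realistic ceiling reduces the error, though that rests on simulations alone.

You could not yet conclude that either district has more complex infections, or even more mixed ones. Refit both with the maximum and starting value no higher than four, matching the earlier surveys. Look at the tail's genotypes too, and allow a higher limit only where abundant heterozygous calls demand it. I am fairly sure the original means are unsafe grounds for allocating nets.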